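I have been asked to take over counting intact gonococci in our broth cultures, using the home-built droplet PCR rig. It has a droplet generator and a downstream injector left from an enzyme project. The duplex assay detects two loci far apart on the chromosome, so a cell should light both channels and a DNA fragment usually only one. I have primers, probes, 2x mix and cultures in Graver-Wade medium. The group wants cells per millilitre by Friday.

Where does a cell first touch the reagents? If I make up one tube and emulsify it, that happens in bulk. Gonococci can lyse in alkaline PCR mix, and their fragments would scatter among droplets, lowering my count. Hurrying would only shorten that exposure. I want each cell enclosed beforehand, so that its loci stay together when it bursts.

That gives the injector a job. I will make droplets from culture diluted in fresh medium, at about 0.1 cells each, inject an equal volume of 2x mix, and cycle, starting with 10 minutes at 95°C.

Cells per droplet will be ln[q0/(qA × qB)], where qA and qB are the fractions negative for each locus and q0 is the fraction negative for both. I must divide by the droplet volume before injection, in millilitres, and multiply by my dilution factor.

I am borrowing this order from well chips, so I need to check that injection does not carry contents between droplets. Plated dilutions and a premixed run will show whether it helps here.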